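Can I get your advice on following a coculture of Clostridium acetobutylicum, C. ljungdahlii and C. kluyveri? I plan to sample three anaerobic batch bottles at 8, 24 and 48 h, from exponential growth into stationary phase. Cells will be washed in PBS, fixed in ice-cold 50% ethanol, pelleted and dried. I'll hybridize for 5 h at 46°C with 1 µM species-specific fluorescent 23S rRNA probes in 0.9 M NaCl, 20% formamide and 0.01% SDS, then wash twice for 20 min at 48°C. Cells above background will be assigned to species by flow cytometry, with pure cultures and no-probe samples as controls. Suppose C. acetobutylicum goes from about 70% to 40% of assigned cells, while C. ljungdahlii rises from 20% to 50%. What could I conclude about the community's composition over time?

I first want to check what the denominator is. These percentages describe cells with enough accessible rRNA to exceed background, and the sampling runs into stationary phase, when ribosome content falls. That would cancel out if all three species faded equally, but I doubt they will. C. acetobutylicum typically grows quickly on sugar, then slows and may sporulate, leaving ribosome-poor cells and spores that admit little probe. C. ljungdahlii can keep growing on the released hydrogen and carbon dioxide, and so may stay bright.

How large would the bias need to be? The ratio of these two species goes from 3.5 to 0.8, a change of about 4.4-fold. If C. acetobutylicum became detectable only about a quarter as often, while C. ljungdahlii stayed detectable, I would get nearly that shift with no change in their actual ratio. Such a loss is quite plausible by 48 hours. The steady 10% left for C. kluyveri offers little reassurance, because its numbers and brightness can change too. No-probe samples only set the threshold, and exponential pure cultures would not reveal late fading.

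I would conclude that C. ljungdahlii makes up a growing share of the probe-detectable, ribosome-rich cells. I could not yet conclude that it overtakes C. acetobutylicum in number, and I expect fading to account for at least part of the shift. To separate the explanations, I would count total cells with a DNA stain and counting beads, report the unassigned fraction at each time, and measure labelling in pure cultures through stationary phase. I would also run species-specific genomic qPCR with spore-effective lysis, allowing for changing genome copies per cell. If nearly all cells remain assigned and the DNA agrees, the change in composition is real.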